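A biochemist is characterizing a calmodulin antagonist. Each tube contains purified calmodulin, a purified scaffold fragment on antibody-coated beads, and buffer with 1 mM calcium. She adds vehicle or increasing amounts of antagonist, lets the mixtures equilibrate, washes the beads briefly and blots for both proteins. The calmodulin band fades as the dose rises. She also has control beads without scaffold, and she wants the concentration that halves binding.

Start with what produces a band. Recovered calmodulin is proportional to the amount of scaffold captured, the fraction occupied, and the fraction of complex surviving the washes. With identical handling, dividing by the scaffold signal gives a ratio R that tracks occupancy.

In stimulated cells, that ratio has two contributions:

R(stimulated) = R(resting) + Δ.

A drug can alter either term. In fibroblasts overexpressing KSR1, EGF rapidly removes calmodulin from that scaffold, making Δ negative. CGS9343B brings Δ close to zero without altering resting binding, so the antagonist leaves more complex than vehicle. Because such differences can persist through immunoprecipitation, those experiments require establishing what the stimulus does and then testing whether the drug prevents it.

These tubes hold purified proteins at fixed calcium. They have no stimulus and no signaling machinery to drive release, so there is no Δ term. The fading band can be read as ordinary inhibition of binding, and the usual analysis follows.

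1. Measure both bands within the detector's linear range, so that signal is proportional to protein.
2. Subtract the calmodulin signal on scaffold-free beads, which represents nonspecific sticking.
3. Divide by the scaffold signal to obtain R(c) at each antagonist concentration c.
4. Calculate the remaining fraction, y = R(c)/R(0), using vehicle with the same solvent content. Constant detection factors cancel.
5. Fit y = b + (1 − b)/[1 + (c/IC50)^h], where b is the lower plateau and h describes steepness. Make sure that the doses cover both plateaus.
6. Repeat with at least three independently prepared series, and report the estimate with its uncertainty.

If b is near zero, the IC50 is the concentration she wants. Otherwise, she should read off where y equals 0.5. The value applies to these protein concentrations and washing conditions.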